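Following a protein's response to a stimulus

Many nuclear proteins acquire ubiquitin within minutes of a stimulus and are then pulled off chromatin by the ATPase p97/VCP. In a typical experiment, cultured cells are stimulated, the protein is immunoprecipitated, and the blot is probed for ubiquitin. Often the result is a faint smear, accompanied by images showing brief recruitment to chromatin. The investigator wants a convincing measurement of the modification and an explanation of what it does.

Begin without inhibitors. Blocking p97 beforehand seems a sure way to preserve conjugates, but an hour of pretreatment can strongly suppress induced ubiquitylation, just as proteasome inhibition can. Both probably strand ubiquitin in older conjugates, leaving little free when the stimulus arrives. This loss can outweigh trapping, so a protein may accumulate on chromatin while carrying less ubiquitin.

1. Locate the peak with a short, drug-free time course. Lyse under denaturing conditions and digest with nuclease to recover chromatin-bound protein. For DDB2, a suitable starting point is 15 minutes after 30 J/m² UV-C.
2. If an inhibitor is necessary, compare pretreatment with addition at or after stimulation. Late addition is logical but untested, so adopt it only if it outperforms vehicle.
3. Include unstimulated cells for each treatment. Divide ubiquitin signal by recovered target signal, then divide by the same ratio for unstimulated vehicle.
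4. Examine a second induced substrate and, ideally, free ubiquitin. A fall in both supports general depletion.
5. Test function by rescuing knockout cells with either wild-type protein or a ubiquitylation-deficient mutant and comparing residence times and downstream events. If the target belongs to a ligase, confirm that the mutant still assembles the complex and supports modification of other substrates. A knockout alone would remove those activities too.
6. Treat the mutant cells with inhibitor. Any further defect points to effects beyond the target's own ubiquitylation.

The evidence for suppression is narrow, covering two UV-responsive proteins in whole-cell material, and depletion is an inference. Results differ among laboratories, so use step 2 to check your own system. Shorter treatments, later harvests and isolated chromatin may behave differently. Inhibitors remain useful for blocking extraction or degradation and for enriching conjugates of continuously ubiquitylated proteins.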